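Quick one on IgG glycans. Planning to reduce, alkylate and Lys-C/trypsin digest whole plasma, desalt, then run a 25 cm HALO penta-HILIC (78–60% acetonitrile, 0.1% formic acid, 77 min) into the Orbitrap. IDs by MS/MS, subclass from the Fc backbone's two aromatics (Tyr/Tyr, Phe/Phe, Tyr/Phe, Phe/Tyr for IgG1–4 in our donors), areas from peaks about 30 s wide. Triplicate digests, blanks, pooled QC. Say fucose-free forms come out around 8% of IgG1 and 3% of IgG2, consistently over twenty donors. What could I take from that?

Let's write each percentage as fucose-free area over total area for one backbone. Digestion yield and backbone ionisation largely cancel within that fraction. Glycan-dependent response may not cancel perfectly, but it would have to differ almost threefold between two very similar peptides to explain 8% versus 3%, which is implausible.

An interference affecting only one subclass would not cancel. Tyr exceeds Phe by one oxygen, just as galactose exceeds fucose, so IgG3/4 G0F and IgG2 G1 both weigh 2617.04 Da. Mass resolution cannot help us there. However, they differ in both glycan and backbone, and 30-second peaks on such a shallow HILIC gradient should allow separation. Their peptide-plus-GlcNAc fragments also differ by 16 Da, so we can tell which peak is which. At ordinary subclass abundances, merging would add roughly several percentage points to IgG2, which is hard to fit within a total of 3%. It would also narrow our gap.

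Could we be making fucose-free ions in the source? Core fucose is fairly stable under ordinary conditions, and any such fragments would appear at the fucosylated parent's retention time, away from the native fucose-free peak.

We can take the result as a real subclass difference: in these donors, IgG1 Fc is more often afucosylated than IgG2 Fc, by roughly two- to threefold. We should report 8% and 3% as shares of measured glycopeptide signal within each subclass. The IgG1 fraction is relevant to FcγRIIIa binding, although we haven't measured effector activity.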